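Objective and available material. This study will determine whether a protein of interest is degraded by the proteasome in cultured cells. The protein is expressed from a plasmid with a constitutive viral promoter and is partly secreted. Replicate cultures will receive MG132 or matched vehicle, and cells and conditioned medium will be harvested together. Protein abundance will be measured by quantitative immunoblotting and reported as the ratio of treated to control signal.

Protein ratios will be interpreted only alongside transcript ratios. Extended, concentrated MG132 exposure can reduce mRNA from a constitutive promoter, turning the expected accumulation into a severalfold decrease in cells and medium. Because support for this effect is limited and increases also occur, no direction will be assumed.

A pilot spanning 1–10 µM and 2–8 hours will identify the mildest exposure giving polyubiquitin accumulation with preserved viability and transgene mRNA. Each blotted condition will have matched RT-qPCR, reported as 2^(−ΔΔCt). Valid measurements will require DNase treatment, clean controls without reverse transcriptase, and stable references at equal RNA input. Protein will be quantified in soluble, insoluble and secreted fractions.

Increased protein with steady mRNA will be considered consistent with stabilization. A joint increase may reflect synthesis. A joint decrease will be classed as inconclusive and will trigger a short chase, together with measurement of an unrelated transcript from the same vector to detect promoter-level or global effects. The conclusion of proteasomal degradation will require slower protein loss with both MG132 and epoxomicin in viable cultures.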